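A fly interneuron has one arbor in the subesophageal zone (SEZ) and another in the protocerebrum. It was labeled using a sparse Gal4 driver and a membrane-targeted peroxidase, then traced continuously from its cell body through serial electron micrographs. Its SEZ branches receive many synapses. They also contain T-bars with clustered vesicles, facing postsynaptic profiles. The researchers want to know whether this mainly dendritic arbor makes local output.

Apparent output sites equal a cell's true sites plus any wrongly assigned to it. With the UAS-DenMark, UAS-Syt-eGFP reporter, aberrant green SEZ staining can enlarge the second term, which must then be assessed in driverless flies. Here, each site is a physical structure inside a continuously traced membrane. No Syt-eGFP signal enters the count, so its contribution is zero. The ordinary reading therefore follows. Count the T-bars with vesicles and postsynaptic partners as outputs, count incoming contacts as inputs, and report that the SEZ arbor has both.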